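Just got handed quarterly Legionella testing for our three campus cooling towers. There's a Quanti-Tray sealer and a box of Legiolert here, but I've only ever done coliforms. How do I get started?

Your coliform skills will transfer well, but first check whether local rules require an accredited lab or a particular method, since Legiolert detects only L. pneumophila. Get the towers' water management plan too, which should set action levels and say who to call.

Besides the reagent, you need Quanti-Tray/Legiolert trays, their rubber insert, Legiolert Pretreatment, sterile water and thiosulfate bottles. Check that your sealer is a Sealer PLUS, and set up a humidified incubator at 37 ± 0.5 °C.

Sample with the water circulating, from the basin away from the makeup inlet or from a flushed return tap, ideally just before biocide dosing. Have the fans off and wear a fitted N95 around mist. Record temperature, pH and disinfectant residual, and process the same day.

Use the nonpotable protocol, checking volumes against your insert because there are 0.1 and 1 mL versions. For the 1 mL version, dissolve the reagent in 100 mL of sterile water. Mix 2 mL of sample with 2 mL of reconstituted pretreatment, wait 60 seconds, then immediately transfer 2 mL into the reagent. Do one at a time, since overlong pretreatment kills Legionella too. Seal and incubate paper side down for seven days, alongside a blank and a positive control.

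Count any well that is brown or more turbid than the blank, and use the Legiolert MPN table. With 1 mL of original sample, that gives MPN per mL. Many US plans call for a treatment review at 10 per mL, prompt disinfection by 100 and emergency decontamination at 1,000, but your local limits govern. Handle positive trays at BSL-2 and autoclave them before disposal.

For the first round, I'd send split samples to an accredited lab as a check. Other bacteria can sometimes turn wells brown or turbid, so before autoclaving, have a few randomly chosen positive wells from each tower's tray checked by L. pneumophila PCR. Call the counts presumptive until then, but act on high ones right away. With only twelve samples a year, outsourcing them all may even be cheaper.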